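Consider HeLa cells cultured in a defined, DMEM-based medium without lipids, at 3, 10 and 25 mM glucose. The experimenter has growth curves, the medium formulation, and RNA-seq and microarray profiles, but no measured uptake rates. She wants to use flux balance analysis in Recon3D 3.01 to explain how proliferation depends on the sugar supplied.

The essential step is to connect real acyl-CoAs to the model's generic acyl groups, and the need follows from mass balance.

Cells dividing without external fat must synthesise their phospholipid tails. The model represents those tails as Rtotal, Rtotal2 and Rtotal3, which it cannot make from real fatty acids. At steady state, zero production means zero consumption. Lysophosphatidic acid, the downstream phospholipids and biomass are therefore blocked at every glucose level. The default model escapes by drawing triglyceride from a sink, gaining carbon and energy absent from the dish.

1. Matching the dish requires closing sinks, demands and uptake other than medium components and oxygen, with secretion bounds unchanged.
2. Tails must then come from synthesis. Four donors carry four CoA groups, giving the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Measured proportions can replace these assumed ones if CoA stays balanced.
3. All three placeholders are needed, so add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
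4. A reaction needs every substrate, so test each donor with a temporary demand. Choose the octadecadienoyl isomer carefully, as linoleate is essential in humans. Confirm that phospholipids and biomass form.
5. Placeholders can conceal imbalances, so require zero ATP and carbon production with all uptake shut.

Uptake bounds taken from concentration divided by culture time may still exaggerate glucose dependence. Expression limits can impose a plateau. Since one zero can abolish growth, replace zeros with (gene's array intensity / array median) × RNA-seq median, giving unmatched genes the maximum observed value. Score reactions by summing isoenzymes and taking the minimum over subunits. Cap each permitted direction at α × score, leaving reactions without genes alone, and lower α from a nonlimiting value until the growth pattern matches.

That is a fit, so test it on separate cultures. Experimental support is thin and comes from serum-grown cells, and lipid fluxes remain unvalidated.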